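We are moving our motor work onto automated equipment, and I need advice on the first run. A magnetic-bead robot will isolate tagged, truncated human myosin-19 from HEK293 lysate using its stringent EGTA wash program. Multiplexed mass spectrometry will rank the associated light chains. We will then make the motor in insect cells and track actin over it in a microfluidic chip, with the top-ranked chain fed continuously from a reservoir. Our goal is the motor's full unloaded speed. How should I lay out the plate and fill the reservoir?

The reservoir matters most, and it should contain calmodulin however the ranking comes out. Heavily washed EGTA pulldowns of this motor enrich the regulatory light chain RLC12B without enriching calmodulin. Even so, the purified motor depends on calmodulin for full speed in EGTA, so feeding it your top hit would give you too low a number.

1. Lay out four sets of wells. Process the motor in 1 mM EGTA and in 1 mM calcium, and do the same for a construct lacking the IQ motifs, which are the light-chain binding sites.

2. Calculate enrichment over the IQ-free construct within each buffer. Retain any chain enriched in either one, and make sure the software doesn't demand both. Calcium brings out calmodulin while preserving RLC12B enrichment. Calmodulin's poor showing in EGTA is probably due to weakly bound molecules washing off, although the overexpressed motor may simply carry little to start with.

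3. Coexpress the heavy chain with calmodulin and RLC12B in your insect cells, and add calmodulin during purification. Motor made this way still needs a supplement on the chip. With no added light chain, most filaments won't glide.

4. Make up the reservoir with EGTA motility buffer and 4 µM calmodulin. Expect uniform movement at about three times the unsupplemented speed. Confine calcium to the bead plate, since it slows this motor.

5. Leave free RLC12B out of every feed line. Supplied alone, it makes movement uniform while barely raising speed, so your tracker could return excellent tracks from a slow motor. Supplied at 1 µM alongside calmodulin, it costs nearly a third of the speed in EGTA.

Program the robot for both buffers, and take your reported speed from channels fed with calmodulin as the only added light chain.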